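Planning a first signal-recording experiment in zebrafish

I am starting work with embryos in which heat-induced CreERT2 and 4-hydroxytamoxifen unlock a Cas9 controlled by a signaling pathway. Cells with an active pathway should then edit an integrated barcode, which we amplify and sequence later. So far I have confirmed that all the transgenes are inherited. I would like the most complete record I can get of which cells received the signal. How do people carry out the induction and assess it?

Use a thermocycler to give the embryos a long run of mild heat pulses while they sit in 4-hydroxytamoxifen (4-OHT). It is tempting to shock once because recombination cannot be undone. However, a shock probably makes CreERT2 for too short a time to reach most cells, and adding a couple more at long intervals helps little. In a responsive tissue, expect a minority of barcodes to be edited that way and a large majority after cycling, with similar survival.

On the first day, at 8 hours post-fertilization, warm the embryos to 37°C for 35 minutes. Keep them at 28.5°C overnight in 10 µM 4-OHT.

At 24 hours, load barcode carriers singly into PCR tubes, each with 100 µl of 10 µM 4-OHT in embryo medium. Switch off the heated lid. Program 37°C for 25 minutes followed by 28.5°C for 45 minutes, for 16 rounds, and supply fresh drug after the fourth.

At about 48 hours, return them to dishes for four more hours in 10 µM 4-OHT at 28.5°C. Rinse them and, if your Cas9 has a fluorescent marker, raise the positives. The fading of that marker tells you roughly when recording stops.

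On day three, amplify the barcodes, look for band shifts, and measure editing by sequencing. Compare against siblings shocked once and siblings cycled without 4-OHT, which should have intact barcodes. Confirm specificity by inhibiting the pathway for the whole induction. Count survivors until day six. These checks matter because the evidence comes from one transgenic system, and the effects of pulse number, spacing and drug exposure have not been separated.

The price is more deletions spanning several targets, so preserve short amplicons and state how many cannot be mapped. Independent cells can also acquire identical edits, which confounds clonal tracing. If you later need sparse labels or smaller deletions, go back to one pulse.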